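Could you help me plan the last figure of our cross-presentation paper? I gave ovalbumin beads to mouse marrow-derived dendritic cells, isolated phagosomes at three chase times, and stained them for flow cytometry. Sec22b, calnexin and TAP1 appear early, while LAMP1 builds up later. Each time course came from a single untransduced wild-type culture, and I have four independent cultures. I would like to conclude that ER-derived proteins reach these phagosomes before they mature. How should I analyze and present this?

A rushed figure could mistake ER fragments stuck to beads during homogenization for real delivery. Include beads bound to cells on ice and processed identically, so that you know this background.

A deeper problem arises when people deplete Sec22b with shRNA. That can remove IRAP/syntaxin 6 storage endosomes, and IRAP loss by itself speeds maturation and impairs cross-presentation. Both markers then need plotting against residual Sec22b per cell. Your cells are untransduced and wild type, and Sec22b is simply something you stain, so you have no need of that analysis.

Go ahead with the ordinary time course. Gate on single-bead phagosomes, hold the cytometer settings constant, and subtract the background from each marker's median fluorescence. Plot the values against chase time, showing all four cultures and treating each culture as one replicate. If calnexin and TAP1 consistently exceed background before LAMP1 rises, you can report that ER proteins arrive ahead of maturation. Keep the claim to timing, since you have not tested whether presentation requires them.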